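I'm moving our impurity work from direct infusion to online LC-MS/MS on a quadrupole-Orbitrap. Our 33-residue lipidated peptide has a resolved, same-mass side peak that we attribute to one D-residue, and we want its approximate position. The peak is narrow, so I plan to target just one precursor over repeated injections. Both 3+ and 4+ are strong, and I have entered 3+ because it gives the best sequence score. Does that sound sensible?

Sequence scores cannot show which charge reveals stereochemistry, and 3+ may conceal a site that 4+ exposes. Target 4+, and check both charges with a known central epimer, since transfer between setups is unproven. Near 20% normalised HCD energy, gather about twenty spectra each for the side peak and all-L parent. Normalise to summed b and y intensity. Look for the y²⁺ ion, y(n), most clearly and significantly increased over the parent, then assign about three residues spanning 33 − n and 32 − n. Sites towards either terminus may remain undetected.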